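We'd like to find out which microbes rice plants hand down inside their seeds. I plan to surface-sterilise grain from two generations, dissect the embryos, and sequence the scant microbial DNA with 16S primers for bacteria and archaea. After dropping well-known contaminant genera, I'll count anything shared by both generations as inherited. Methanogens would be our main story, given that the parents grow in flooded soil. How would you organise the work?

Build it around blanks. Methanogens appear in extraction blanks in subsurface sequencing, and seed work might share the problem. Whether those reads come from reagents or neighbouring samples, an unlisted genus passes your filter just the same.

Sequence a few collection, dissection, extraction and no-template blanks, even without bands, using the embryos' reagent lots and archaea-detecting primers. Compare exact variants and counts before dropping anything. Keep variants that recur in both generations and in no control as candidates for inheritance. Leave out of that claim any methanogen similarly represented in blanks or lacking matched controls, flooded soil notwithstanding.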